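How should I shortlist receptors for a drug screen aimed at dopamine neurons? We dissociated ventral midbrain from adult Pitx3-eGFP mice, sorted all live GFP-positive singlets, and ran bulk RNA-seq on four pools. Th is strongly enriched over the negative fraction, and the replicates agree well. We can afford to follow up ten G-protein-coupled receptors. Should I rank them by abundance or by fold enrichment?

The usual choice is fold enrichment, but either ranking could select receptors from the wrong neurons. Pitx3-eGFP also labels cells low in dopamine transporter (Dat, or Slc6a3), roughly half of them non-dopaminergic. Isolation can raise Dat-low cells from about a tenth of labelled cells to over half, while Th enrichment still looks excellent. That estimate rests on limited evidence, so measure yours.

First, count GFP, TH and Slc6a3 overlap in age-matched sections, including the midline. Then sort again, requiring both GFP and a Dat-Cre-driven red reporter, and verify an aliquot cell by cell. Without that cross, index-sort and sequence single cells, summing counts per mouse from clusters co-expressing Th, Slc18a2 and Slc6a3.

For each subtype, compare its sorted fraction, s, with its tissue fraction, t. Relative recovery is [s/(1−s)]/[t/(1−t)]. If this is far from one, weight the subtype profiles by tissue abundance.

Now rank your receptors, noting that the list omits Th-positive, Dat-low neurons. Your existing pools only support a shortlist for Pitx3-expressing neurons.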